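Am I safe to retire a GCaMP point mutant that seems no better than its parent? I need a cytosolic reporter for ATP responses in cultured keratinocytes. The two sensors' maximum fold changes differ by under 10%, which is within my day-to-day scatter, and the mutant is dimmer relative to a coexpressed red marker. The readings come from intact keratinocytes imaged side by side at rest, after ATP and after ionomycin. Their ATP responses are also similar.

Yes, staying with the parent is reasonable. A near tie deserves suspicion when it comes from purified proteins in magnesium-free buffer. Cytosolic Mg²⁺ can raise the calcium-free signal severalfold, by different amounts in different mutants, so such buffers can conceal a real advantage. Your readings come from intact cells of the type you will use, with their own magnesium and resting calcium already acting on both sensors. There is nothing to correct.

Just finish the usual analysis. Subtract background, then calculate ΔF/F₀ = (Fpeak − Frest)/Frest for ATP and ionomycin in each cell. Average within each independent culture and compare the sensors across cultures. Confirm that the ATP peaks sit below the ionomycin ceiling, without flat tops or oddly shaped decays, since saturation can make different sensors look alike. Compare decay times if speed matters to you, and judge brightness from the ionomycin signal normalized to your red marker.

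If those checks hold, the mutant offers the same response with less light, and you can retire it for this application.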